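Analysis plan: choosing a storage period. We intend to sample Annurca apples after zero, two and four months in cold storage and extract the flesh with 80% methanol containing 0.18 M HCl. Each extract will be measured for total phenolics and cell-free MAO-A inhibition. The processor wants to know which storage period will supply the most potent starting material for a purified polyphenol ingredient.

Extracts made this way contain thaumatin-like protein as well as phenolics, and the protein-containing fraction inhibits MAO-A at low micromolar concentrations. A ranking of crude extracts could therefore reward activity that the purified ingredient will lack.

We will examine every batch on a Coomassie gel alongside a known protein load. Batches with a band will be split, with one part kept crude and the other separated on Superdex 75. The polyphenol pools will be checked for loss of the band and recombined, and their recovery will be measured by Folin–Ciocalteu in gallic acid equivalents (GAE).

The key comparison will be crude extract against recombined pools from the same batch, in the same run, at equal GAE and with matched buffer blanks. The protein fraction will run alongside them. Equal activity before and after removal will mean that protein adds little. A decrease will prompt protease treatment and phenolic analysis of that fraction before any credit goes to the protein itself.

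We will recommend the storage period whose recombined pools give the lowest IC50 in GAE.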